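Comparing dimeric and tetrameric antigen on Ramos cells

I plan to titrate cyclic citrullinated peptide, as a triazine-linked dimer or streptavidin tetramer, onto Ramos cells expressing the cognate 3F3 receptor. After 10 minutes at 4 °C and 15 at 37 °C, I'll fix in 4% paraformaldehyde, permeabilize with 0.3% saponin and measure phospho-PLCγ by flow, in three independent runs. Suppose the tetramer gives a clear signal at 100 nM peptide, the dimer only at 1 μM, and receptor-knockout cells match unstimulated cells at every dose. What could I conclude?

The obvious reading is that both constructs signal through the 3F3 receptor and that the tetramer is more potent, needing roughly tenfold less peptide for a detectable response.

That would be undone if the tetramer simply delivered more antigen, or if streptavidin or a contaminant activated the cells by another route. However, your doses are expressed as peptide, so the tetramer has no advantage in epitope number: about 25 nM tetramer does what takes 500 nM dimer. Receptor-independent activation or staining should also appear in the knockout cells, and they stay at baseline at every dose. Both constructs share the same incubation, fixation and staining, so handling is an unlikely source of the gap.

The reading therefore holds. The streptavidin tetramer triggers receptor-dependent PLCγ phosphorylation at about a tenth of the peptide concentration needed by the triazine dimer at this time point, with the precision set by your dose spacing. This fits greater avidity and receptor clustering, to which both the number and the spacing of its peptides can contribute.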